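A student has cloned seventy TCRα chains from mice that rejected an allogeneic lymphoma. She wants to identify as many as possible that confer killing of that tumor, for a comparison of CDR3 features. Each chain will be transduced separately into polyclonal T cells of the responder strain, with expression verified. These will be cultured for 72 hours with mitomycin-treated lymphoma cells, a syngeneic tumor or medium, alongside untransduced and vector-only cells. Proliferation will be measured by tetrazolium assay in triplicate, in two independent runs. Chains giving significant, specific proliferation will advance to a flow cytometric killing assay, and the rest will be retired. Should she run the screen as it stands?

What does she want to find? She wants every chain that confers killing. What does her first gate measure? It measures bulk metabolic activity after three days. Retirement is permanent, so I care most about false negatives.

Can a single alpha chain work at all? Yes, some can. Each pairs with many endogenous beta chains, and some alpha chains dominate recognition. Others will work with only a minority of partners. Verified expression rules out failed transduction, but the reactive fraction may still be small.

Do the controls cover the obvious errors? The syngeneic tumor and medium expose nonspecific growth. Vector-only cells reveal the existing alloresponse. Repeat runs reduce chance hits. These guard well against false positives, but they do little to recover missed killers.

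Must a killer proliferate detectably? No. Cytotoxicity can be triggered by weaker stimulation than sustained division needs. Transduction usually requires prior activation, so these cells may already be effectors. On meeting antigen again, they can kill and then divide poorly or die. Any gain must also stand out above the polyclonal response to an allogeneic target.

Could the dye make this worse? I think so. Mitomycin stops division, but treated lymphoma cells can still reduce tetrazolium. Effective killers remove that signal while adding their own. A good chain could therefore look flat. Subtracting tumor-only wells would not fix this, because the loss varies by chain.

Would the misses matter? They would shrink her set and bias it. Her CDR3 comparison could end up describing strong proliferation, with real killers counted as negatives.

I would not run it as it stands. I am fairly confident that the gate risks losing real killers, though I cannot predict how many. She should put all seventy chains through the flow killing assay, in batches, at two effector ratios. She should keep the vector-only and syngeneic controls. Proliferation can be recorded as a secondary trait, but it should retire nothing.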